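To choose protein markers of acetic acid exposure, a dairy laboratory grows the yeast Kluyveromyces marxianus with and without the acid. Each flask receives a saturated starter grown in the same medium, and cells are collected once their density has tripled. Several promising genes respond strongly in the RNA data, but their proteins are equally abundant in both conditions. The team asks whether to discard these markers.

Measure these proteins in both starters before discarding any. Tripling leaves one part old biomass to two parts new. Relative to steadily growing controls, let the treated and untreated starters contain T and C, and let new biomass contain r, the mRNA ratio, and 1, respectively. A stable protein's ratio is then (T + 2r)/(C + 2).

Induction disappears when C = T + 2(r − 1). An untreated starter making its own acid could reach that level, despite matched media and without general stress markers. Check by resampling after prolonged exponential growth, when inherited differences should fade.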